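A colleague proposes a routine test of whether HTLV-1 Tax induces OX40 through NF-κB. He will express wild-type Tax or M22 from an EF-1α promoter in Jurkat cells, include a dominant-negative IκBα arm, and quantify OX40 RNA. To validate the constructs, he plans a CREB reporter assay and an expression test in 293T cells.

The plan lacks a measurement of Tax protein in the Jurkat cultures themselves. There, M22 and dominant-negative IκBα each yield less Tax, even from a promoter that does not need NF-κB. Both arms could lose OX40 induction for that shared reason. His validation would miss this, since a mutant that is scarce in T cells can still drive a CREB reporter and look almost normal in 293T cells.

The effect is not consistent between laboratories, so he should look for it directly. He should reserve part of each RNA harvest for a loading-controlled, unsaturated Tax blot, across three independent experiments with viability and inhibition verified. Distinct bands of equal strength would let his original analysis stand.

If Tax is repeatedly lower, a reasonable first approach is to dilute the wild-type plasmid with empty vector in unblocked cells and chart OX40 induction against Tax protein. This requires comparable percentages of Tax-positive cells and clear induction at the matched level. I recommend approving the plan with these additions, claiming support for a further NF-κB role only where induction falls well short of that curve.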